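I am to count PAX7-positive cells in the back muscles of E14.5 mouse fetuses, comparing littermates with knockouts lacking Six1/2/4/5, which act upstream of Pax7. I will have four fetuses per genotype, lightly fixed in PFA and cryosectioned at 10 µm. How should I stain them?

I would be recognising cells by something the mutation may turn down. Anything that weakens an identifying signal can push cells below detection while they are still there. Strongly stimulated T cells, for instance, get scored as lacking the surface protein CD161, probably because they have pulled it inside. My mutant progenitors probably hold less PAX7 each, so I could mistake a reduced population for none.

Bright littermates won't protect me, since citrate and Triton suffice for them but miss these mutant cells. The empirical fix is acetone at −20°C for 10 minutes, then 10 minutes of air-drying before blocking. I'll compare citrate, acetone and both on adjacent mutant sections, with no-primary controls, and use the best treatment on both genotypes.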